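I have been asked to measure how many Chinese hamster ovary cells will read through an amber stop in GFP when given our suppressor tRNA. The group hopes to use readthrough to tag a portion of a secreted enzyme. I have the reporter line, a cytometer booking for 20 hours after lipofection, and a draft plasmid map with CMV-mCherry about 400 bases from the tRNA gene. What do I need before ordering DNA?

First I should move mCherry to a second plasmid. Although Pol III makes the tRNA, a strong Pol II cassette on the same molecule can cut the readthrough-positive fraction severalfold, possibly below 2% by my harvest. Tandem and convergent layouts both suffer. I would see plenty of red cells and a few normally bright green ones, and wrongly blame the tRNA. I must check the backbone for Pol II resistance cassettes too.

The evidence is limited to one human line, so I need a hamster pilot. I will compare tRNA-only, combined and co-transfected plasmids at equal copy numbers, balancing mass with promoterless DNA. Marker alone will give background, and a combined plasmid with an inactive cassette will separate activity from size. At 12 and 20 hours I will score green cells as a percentage of all live cells, recording brightness separately.

If we must use one plasmid, I will try a weaker promoter and provisionally budget for tenfold fewer positives. Collecting 5,000 events at 1% positive and 50% recovery takes 5,000/(0.01 × 0.5), or one million cells.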